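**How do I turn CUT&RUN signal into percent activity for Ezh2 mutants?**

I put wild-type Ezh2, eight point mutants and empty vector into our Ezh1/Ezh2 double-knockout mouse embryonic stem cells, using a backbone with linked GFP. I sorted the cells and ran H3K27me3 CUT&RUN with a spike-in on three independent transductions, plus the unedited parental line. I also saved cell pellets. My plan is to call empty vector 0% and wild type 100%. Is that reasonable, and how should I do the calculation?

**Best answer**

Yes, that scale suits your cells.

The time to worry about an empty-vector zero is when a paralog can cover for the missing enzyme. With EZH2 alone knocked out, EZH1 protein can accumulate and then recede once an EZH2 construct is added, even an inactive one. The unrescued cells then appear to have extra background, and subtracting it shortchanges weak mutants. In that setting, you would anchor the scale on a catalytically dead rescue.

Your host lacks Ezh1 as well, so the empty-vector cells have no PRC2 catalytic subunit to compensate with. You can proceed with the samples you have.

1. Check that the GFP gates were matched, and blot your pellets for EZH2. You want similar, near-parental levels across the constructs.
2. Test assembly by co-immunoprecipitation with SUZ12 or EED, so that you can recognize mutants that fail to join the complex.
3. Define one set of Polycomb target regions from the parental cells and use it throughout. Calling peaks separately would change the yardstick for each mutant.
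4. Sum the spike-in-normalized signal over those regions to get S. Normalizing only to read depth can hide global loss of the mark.
5. Confirm that wild-type rescue approaches the parental line and that empty vector is near assay background.
6. Within each transduction, compute **activity (%) = 100 × (S_mutant − S_empty)/(S_WT − S_empty)**.
7. Plot all three values for each mutant with their mean. Small negative values within the replicate scatter are just noise around zero.

When you write it up, describe the score as the ability to restore H3K27me3 in cells. Flag any mutant that is poorly expressed or fails to assemble, since its score says little about catalysis. Even a well-behaved protein can score zero because it cannot engage nucleosomes, so a claim about the active site would need biochemical support.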